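A neuroscientist sorting responses into clusters might assume that the best-scoring solution reveals how many task variables the neurons encode. It tends to reveal too few, probably in part because correlated variables produce neighbouring clusters that get merged.

A sequencer of cloned environmental DNA may likewise report one insert where there are two. Assembly software collapses the two identical carrier sequences separating them, and unrelated genes appear linked. These are different processes with a shared logic: whatever cannot be told apart is counted once.

**Worked case**

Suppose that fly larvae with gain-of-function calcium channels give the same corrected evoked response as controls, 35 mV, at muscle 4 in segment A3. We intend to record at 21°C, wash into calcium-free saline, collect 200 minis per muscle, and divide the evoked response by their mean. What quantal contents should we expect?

This calculation also takes an undissected object to be single, which overstates the share belonging to each unit and understates their number. The mini is our apparent insert, and vesicles are its hidden components. With a true quantum of 0.7 mV, both genotypes release 50 vesicles. But mutant minis near 1.15 mV would give about 30, a false deficit.

No analogy predicts that calcium removal is insufficient. It is a particular fact that this treatment, like tetrodotoxin, abolishes giant events yet leaves mutant minis enlarged, probably through multivesicular release. Better software will not supply the unit, so change the recording. Titrate calcium in each genotype, starting near 0.14 mM, to about 80% evoked failures. From about 100 successes, locate the first amplitude peak above failures, and divide by that measured value.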